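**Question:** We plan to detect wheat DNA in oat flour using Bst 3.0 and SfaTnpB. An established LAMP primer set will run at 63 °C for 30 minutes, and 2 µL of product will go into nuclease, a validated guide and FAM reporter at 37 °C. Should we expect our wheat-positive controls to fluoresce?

**Best answer:** Pairing hot amplification with a detector that prefers milder conditions raises the question of whether they share an incubation. When they do, it pays to give up yield, because a working detector gets many signals from each product molecule. SfaTnpB in the same pot as Bst 3.0 gives no signal at 63 °C, and does best near 48 °C in an adjusted mix.

Your nuclease, though, only meets an aliquot of finished product, at its own preferred temperature. Each enzyme has its own incubation, so the one-pot optimum doesn't apply.

Expect positives to rise clearly above no-template controls. Keep amplification at 63 °C and detection at 37 °C, as planned.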